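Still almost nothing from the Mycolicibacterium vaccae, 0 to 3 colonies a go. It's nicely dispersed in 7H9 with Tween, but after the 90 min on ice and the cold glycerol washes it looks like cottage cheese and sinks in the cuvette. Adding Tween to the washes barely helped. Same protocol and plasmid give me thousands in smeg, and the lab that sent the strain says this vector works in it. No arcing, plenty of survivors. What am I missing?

I'd drop the 90 minutes on ice and the cold washes. Chilling is the likeliest trigger for the clumping, and cells inside sinking clumps probably get little DNA and an uneven pulse while still surviving well. A cold protocol that suits one species can clump a close relative, and smeg is a forgiving comparison, since mc²155 was selected for transformability.

1. Fix the aggregation first. Harvest at an OD600 of 0.5 to 0.8, skip the ice, and wash three times in room-temperature 10% glycerol with 0.05% Tween 80. Spin gently, let any clumps settle out, and chill only the finished suspension, briefly. Pulse promptly with 0.5 to 1 µg DNA at 2.5 kV, 25 µF and 1,000 Ω in a 2 mm cuvette. Warmer washes may not cure your strain, so run half the culture cold at the same final density, and compare clumping under a microscope as well as colony counts.
2. If smooth cells still fail, soften the wall with about 1.5% glycine for the last one or two doublings.
3. Recovery or selection may be too harsh. Recover overnight, use the lowest antibiotic concentration that clears a no-DNA control, and keep plates for two weeks. Try 30 °C too, which is essential if the replicon is temperature-sensitive.
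4. Restriction could be destroying the DNA. Ask the sending lab for their protocol, a plasmid aliquot and the E. coli host they used, and compare their DNA with yours and with a dam/dcm-negative prep.

Check your few colonies by PCR, as 0 to 3 could be spontaneous resistance. If any are real, plasmid extracted directly from them makes a good test for restriction.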